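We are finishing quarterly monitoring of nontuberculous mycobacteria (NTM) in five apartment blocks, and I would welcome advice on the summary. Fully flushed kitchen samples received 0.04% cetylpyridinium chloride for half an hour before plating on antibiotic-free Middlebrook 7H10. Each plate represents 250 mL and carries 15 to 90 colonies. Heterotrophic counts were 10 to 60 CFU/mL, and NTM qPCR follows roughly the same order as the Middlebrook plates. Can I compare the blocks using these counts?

Your heterotrophic counts are all 60 CFU/mL or lower, which leaves the pretreatment few competitors to remove. It loses selectivity in high-background water, typically stagnant first draws with thousands per mL, where survivors can make up most colonies however strong the qPCR signal is. Nothing you sampled resembles that, and in water like yours most colonies are usually NTM.

Go ahead with the usual calculation. Divide colonies by 0.25 L, giving 60 to 360 CFU/L, and compare the blocks. Label the values presumptive NTM as normal, and keep your routine confirmation checks.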